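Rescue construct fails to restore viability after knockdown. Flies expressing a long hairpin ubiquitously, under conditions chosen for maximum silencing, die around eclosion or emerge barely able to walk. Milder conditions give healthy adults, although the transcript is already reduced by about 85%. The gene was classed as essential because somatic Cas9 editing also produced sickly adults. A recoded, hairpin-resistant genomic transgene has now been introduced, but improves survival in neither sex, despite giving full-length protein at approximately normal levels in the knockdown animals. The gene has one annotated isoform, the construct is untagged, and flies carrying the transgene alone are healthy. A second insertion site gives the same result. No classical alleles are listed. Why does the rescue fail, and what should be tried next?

The rescue most likely fails because loss of this gene is not what kills the flies. Restoring normal protein levels changes nothing at two insertion sites, and 85% knockdown is harmless, so the gene may well be dispensable. The best next step is a germline null. Until then, report that the reagents cause the phenotype and that a requirement for the gene is unconfirmed.

The leading suspect is off-target silencing, which long hairpins are prone to when pushed hard. Next is toxicity from the conditions themselves, since strong ubiquitous GAL4, extra Dicer-2 and 29°C can each weaken flies. If this is a VDRC KK line, also check by PCR for an insertion at 40D, where GAL4 drives ectopic tiptop and can cause pupal lethality. The somatic editing is weak corroboration, because high Cas9 expression and widespread cutting can make flies sick whatever the target. So many insults cause sickliness that two unrelated artefacts can look alike.

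One round of crosses under the harsh conditions should separate these. Compare the original hairpin with the driver alone, an irrelevant hairpin from the same library, and a non-overlapping short hairpin, keeping Dicer-2 constant and checking knockdown. Sick controls implicate the conditions and call for a milder driver or lower temperature. If only the original kills despite comparable silencing, retire it. Alongside, test Cas9 alone and with guides against a dispensable gene such as ebony, though healthy controls cannot show that your own guides are specific.

Meanwhile, delete the coding region using germline Cas9 and two flanking guides, sparing neighbouring genes. Recover two or three independent alleles over a balancer, cross out Cas9, and confirm loss of protein. Score survival and climbing at the knockdown temperature in transheterozygotes and over a deficiency, which avoids most second-site effects. Invert vials before eclosion so that weak adults are counted rather than lost in the food. If nulls are healthy, breed from them to exclude maternal rescue, then drive the hairpin in null and wild-type backgrounds, comparing survival relative to siblings. Death with no target present proves the artefact, whereas protection of the nulls would suggest genetic compensation. The guides need their own test in the same way.

If the nulls do die, cross in the existing transgene. Rescue would establish that the gene is essential and that the hairpin has additional toxicity. Only failure there would justify rebuilding the construct with more flanking DNA, in case it misses expression in a critical tissue.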